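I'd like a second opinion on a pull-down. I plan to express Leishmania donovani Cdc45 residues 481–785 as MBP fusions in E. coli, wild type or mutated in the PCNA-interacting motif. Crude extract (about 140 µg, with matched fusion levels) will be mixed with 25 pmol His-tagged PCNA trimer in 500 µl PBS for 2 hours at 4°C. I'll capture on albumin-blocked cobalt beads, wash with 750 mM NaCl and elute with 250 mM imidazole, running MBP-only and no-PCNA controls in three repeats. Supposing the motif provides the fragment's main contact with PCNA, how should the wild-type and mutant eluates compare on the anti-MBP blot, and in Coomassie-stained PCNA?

Picture the Cdc45 fragment during those two cold hours. It is surrounded by bacterial proteins and meets PCNA at 50 nM trimer, or 150 nM binding sites. With its motif intact it repeatedly docks and leaves, so only a fraction is bound at any moment, but an anti-MBP blot needs only nanograms.

Could a bacterial protein be holding the two together? It would have to bind both Leishmania proteins, depend on this motif and survive high salt, all at a useful abundance. E. coli has no PCNA, and its beta clamp is not expected to associate with the PCNA ring. Bridging is therefore much less likely than the motif simply occupying its usual pocket. Purified fusion would formally establish direct binding, but the extract doesn't change the prediction.

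The fragment's hardest moment is the wash, when free partner disappears and salt rises to 750 mM. Some will dissociate, but the motif binds largely by inserting hydrophobic residues into PCNA, a contact that salt weakens much less than nonspecific electrostatic sticking. Loss would need to be nearly complete to erase the comparison, and with brief, cold, identical washes I would expect enough to remain. Meanwhile, PCNA stays on the cobalt through its His tag until imidazole arrives, whichever fragment is present.

You should therefore see a clear anti-MBP band in the wild-type eluate, at roughly 75–80 kDa, and a much weaker or absent band for the mutant, approaching the MBP-only and no-PCNA backgrounds. Coomassie-stained PCNA should be about equal in both eluates, and absent from the no-PCNA control. Your 25 pmol of trimer is roughly 2.5 µg, so it should be visible if you load a good share of the eluate. Equal PCNA recovery with matched fusion inputs lets you attribute the difference to the motif mutation.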